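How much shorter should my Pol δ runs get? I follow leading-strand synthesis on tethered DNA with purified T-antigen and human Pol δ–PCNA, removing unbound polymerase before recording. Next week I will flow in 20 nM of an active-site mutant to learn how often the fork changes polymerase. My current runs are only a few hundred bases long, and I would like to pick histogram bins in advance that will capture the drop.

Leave room for an increase. The mutant may bind T-antigen and stabilize it while the original Pol δ carries on. Although Pol δ–PCNA alone leaves DNA within seconds, the helicase can keep it for minutes, so frequent swapping is not a given.

Above all, include 20 nM active Pol δ alongside your mutant and no-addition samples, and make sure the mutant lacks exonuclease activity too. Comparable lengthening with either protein points to a noncatalytic effect. A deficit with mutant relative to active enzyme points to exchange.

Histogram uninterrupted runs, ending each when speed stays under a tenth of the mean for three seconds or more. Displacement can push these below your no-addition lengths, but replacement after dissociation cannot. To detect the latter, follow bulk products with saturating mutant. They should grow normally, then halt near the unchallenged single-molecule length totaled across pauses.

Exclude bins below the resolution set by inactive tethers. Your baseline may be near that limit, so "no shortening" will be easier to defend than a fold increase. Extra polymerase binding is still an inference, so check whether mutant lengthens unwinding by T-antigen alone.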